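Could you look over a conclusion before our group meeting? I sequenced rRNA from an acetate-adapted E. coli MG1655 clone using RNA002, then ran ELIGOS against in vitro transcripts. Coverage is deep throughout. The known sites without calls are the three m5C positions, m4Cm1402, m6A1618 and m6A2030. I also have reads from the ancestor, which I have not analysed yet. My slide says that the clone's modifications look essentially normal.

Hold that slide, because A2030 needs explaining. Detectability belongs to individual sites, even when their chemistry matches. Your other five sites are normally missed in wild type and remain undetermined, but A2030 is normally called, so its absence suggests reduced RlmJ methylation.

Labs differ on this, so run your ancestor identically and verify the call, allowing five nucleotides either side. Then compare error rates there. Matching the transcript supports loss, falling between the controls suggests partial methylation, and matching the ancestor suggests a cutoff artefact. If errors dropped, sequence rlmJ with its promoter and confirm by SELECT.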